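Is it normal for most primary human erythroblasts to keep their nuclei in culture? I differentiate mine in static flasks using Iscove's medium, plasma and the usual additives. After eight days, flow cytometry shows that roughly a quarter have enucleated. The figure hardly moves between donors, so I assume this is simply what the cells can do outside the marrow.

Such steady figures can arise because every donor's cells sit in the same limiting base. Iscove's differs from blood in nutrients and salts, and adding 10% plasma does not compensate. In human plasma-like medium (HPLM), expect about twice your day 8 rate, and more cells. It needs only 3 U/mL erythropoietin, 500 µg/mL holo-transferrin and 2% human serum.

The evidence is still narrow, so run both bases with three or more donors, matching supplements, density and feeding. Until then, report your rate as specific to Iscove's on day 8.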